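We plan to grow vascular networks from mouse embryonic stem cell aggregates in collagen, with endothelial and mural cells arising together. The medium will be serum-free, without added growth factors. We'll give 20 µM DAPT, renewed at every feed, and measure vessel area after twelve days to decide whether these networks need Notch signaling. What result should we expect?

People often fret about the drug running out, but you are replenishing it.

My concern is that you would judge a requirement under quiet conditions alone. Some interventions show their effect only when another input arrives with them. Stimulating spinal astrocytes sensitizes male rats to touch if they are awake during dosing, but may fail under anesthesia, probably because sensory input is lacking. Your DAPT may likewise need growth factor stimulation to show its full effect. I suspect you'll see near-normal area and be tempted to call Notch dispensable, although your cells and gel could behave differently.

In stem-cell spheroids in fibrin, added VEGF and FGF2 change the mode of network formation more than its amount. DAPT leaves no vessels with them, but thinner, shorter vessels of normal area without. So confirm that your aggregates form networks both with and without 50 ng/mL VEGF plus 20 ng/mL FGF2, then run DAPT and vehicle in each. Record branch length, diameter and rounded cells alongside area, and compare the drug's effect between media across independent differentiations.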